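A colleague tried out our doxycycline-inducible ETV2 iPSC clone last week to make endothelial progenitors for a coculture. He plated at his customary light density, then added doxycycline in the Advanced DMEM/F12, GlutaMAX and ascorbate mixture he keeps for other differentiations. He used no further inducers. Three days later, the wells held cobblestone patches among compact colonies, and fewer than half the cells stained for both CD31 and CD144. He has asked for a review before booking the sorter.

Repeat the induction in plain DMEM/F12 on a nearly confluent monolayer before arranging any sorting. The mixture he used suits small-molecule mesoderm protocols, but mixed cultures are typical when it is used with ETV2 alone. Despite being sold as a basal medium, Advanced DMEM/F12 includes insulin, which works against purity here. Richer media might also keep unconverted cells alive, though that remains unproven.

For the repeat, he should put about 2 million dissociated cells into each Matrigel-coated well of a six-well plate, using mTeSR plus 10 µM Y-27632. Once coverage is almost complete the next day, he should wash thoroughly and begin three daily feeds of plain DMEM/F12 with 1 µg/mL doxycycline. He should not add ITS, standard B-27 or serum to rescue falling numbers, since some loss is expected and extra wells will cover it.

An Accutase harvest at 72 hours should be upwards of 95% double-positive. Our clone may behave differently, so he should try 1 and 3 million cells alongside and run the experiment three times before fixing a standard.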